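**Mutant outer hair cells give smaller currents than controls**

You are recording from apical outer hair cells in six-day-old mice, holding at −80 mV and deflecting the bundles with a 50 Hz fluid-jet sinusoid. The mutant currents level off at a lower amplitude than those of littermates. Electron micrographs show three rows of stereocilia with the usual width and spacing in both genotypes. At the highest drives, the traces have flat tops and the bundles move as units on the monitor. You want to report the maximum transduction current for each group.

**Assessment.** First consider whether the jet could be missing current. That concern arises when extra, thickened or crowded rows make a bundle move poorly, so that a stronger sinusoid can split it before all its channels open. Such bundles call for a safe amplitude, an excitatory step between two identical bursts, and a comparison of the second response with the first.

Your mutant has three ordinary rows, and its bundles stay together at drives that flatten the current peaks. The sinusoid alone is sufficient.

**Procedure.**

1. Match the groups for age and cochlear position. Use the same solutions, holding potential and jet placement throughout.
2. Begin each cell with a small sinusoid and save the response as a reference.
3. Raise the drive gradually, leaving several seconds between sweeps and watching the bundle. Stop once the peaks are flat and the next increment adds no current.
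4. Check that the inhibitory half-cycle also reaches a flat level, showing that the channels close.
5. Subtract the current at that closed level from the current at the excitatory peak. Average the magnitude of this difference over several cycles to obtain the cell's maximum.
6. Repeat the small stimulus. Discard any sweeps taken after visible damage or a lasting loss of current.
7. Confirm that series resistance and leak are acceptable and similar between groups, since a poor voltage clamp can distort the amplitudes.
8. Report the mean and spread for each genotype, with the numbers of cells and animals. Allow for cells that came from the same animal in your statistical comparison.

**Interpretation.** If the difference survives these routine checks, report that the mutant has a smaller maximum transduction current. This measurement does not tell you whether there are fewer working channels or less current through each one, so that question needs a separate experiment.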